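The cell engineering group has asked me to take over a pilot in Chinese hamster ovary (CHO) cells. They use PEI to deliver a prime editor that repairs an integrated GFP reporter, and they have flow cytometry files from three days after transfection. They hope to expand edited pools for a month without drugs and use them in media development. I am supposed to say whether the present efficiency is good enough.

I can't approve a month-old pool from a three-day number. In unselected HEK293 cells given PEI, the edited share tends to sink after that point, even when the change is permanent and costs nothing in growth. The likely reason is that the best-transfected cells are also the most damaged. Support for this is limited, and it may not carry over to hamster cells, so I need our own curve.

First, I'll sample on days 3, 6, 9 and onward until the percentage flattens, then divide the final value by the first to get retention. For planning, a lag of d doublings converts p into p/[p + (1 − p)2^d]. At modest efficiencies, one doubling costs nearly half. Any constructs I compare must be the same age.

Second, I'll separate the edit from its delivery. I'll sort green and nongreen cells, wait until both grow normally, and set up equal mixtures of green with nongreen and green with parental cells. I'll read them every three days for twelve days. Flat mixtures alongside a sinking pool would point toward transfection.

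Third, I'll keep parallel flasks with and without selection for the reporter-linked marker, since silenced GFP would also look like lost editing.

Fourth, I'll try gentler reagents against PEI and keep whichever leaves the most edited cells at the end.

Fifth, if that falls short, I'll propose carrying editor and guide on piggyBac, joining puromycin resistance to the editor through P2A, and selecting throughout editing. I must replace our plasmid's CMV promoter with CAG. Integrated CMV editors can do worse than transient delivery in human lines, possibly through silencing. If editing is poor a week into selection, I'll measure editor expression before touching the guide.

Finally, I'll treat the pool with excision-only transposase and counterselect against thymidine kinase before anyone clones it, since some clones resist excision. Quantitative PCR will show whether unexcised cells survived.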